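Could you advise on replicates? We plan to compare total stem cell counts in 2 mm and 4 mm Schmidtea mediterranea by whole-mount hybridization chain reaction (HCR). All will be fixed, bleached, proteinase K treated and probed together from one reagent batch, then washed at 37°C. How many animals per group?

Batch variation is the usual concern, but processing everything together covers that. What differs is the distance reagents must travel, and the least penetrable sample tends to read lowest. A chemical aimed at a protein's inner face likewise seems weak until the cell membrane is adequately opened.

Your larger worms may lose more dim, deep cells from the count, understating the difference however many you use.

Fix the staining first. Replace digestion with DEEP-Clear S1 solution for 30 minutes at 37°C after bleaching. It improves brightness as well as depth, probably by loosening tissue, whereas proteinase K mainly improves depth and adds nothing to S1. Wash probes out at room temperature for roughly triple the signal, with irradiated negatives. Mount in glycerol, never Scale S4, which abolishes fluorescence. Then pilot both sizes, verify deep counts by hand, and calculate replicates from that pilot's variance.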